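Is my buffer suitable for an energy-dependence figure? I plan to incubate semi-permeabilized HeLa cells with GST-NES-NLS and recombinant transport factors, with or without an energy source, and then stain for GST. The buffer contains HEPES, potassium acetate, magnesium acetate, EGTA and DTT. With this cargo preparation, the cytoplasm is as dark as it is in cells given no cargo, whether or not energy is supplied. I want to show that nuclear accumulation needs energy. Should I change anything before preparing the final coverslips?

Best answer: Your buffer is fine as it stands. The deciding detail is that your cytoplasm is already as dark as the no-cargo control in both conditions.

This kind of assay does sometimes need an additive. Immunostained GST cargo can leave a haze across the cytoplasm of permeabilized HeLa cells, probably by sticking to cell remnants, and that makes nuclear accumulation hard to judge. In that case you would put 0.01% Triton X-100 in the transport mix and verify that the nuclei remain sealed. That dose lowers the haze while nuclei go on accumulating cargo and excluding antibodies. The fallback is 1% BSA.

You have no haze to lower, so neither additive has anything to offer you. Detergent would only give you another variable to control.

Prepare the two conditions in parallel, include your no-cargo coverslip and your usual check of nuclear integrity, and image everything at the same settings. Keep the detergent-free buffer and compare nuclear intensity with and without energy, just as you planned.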